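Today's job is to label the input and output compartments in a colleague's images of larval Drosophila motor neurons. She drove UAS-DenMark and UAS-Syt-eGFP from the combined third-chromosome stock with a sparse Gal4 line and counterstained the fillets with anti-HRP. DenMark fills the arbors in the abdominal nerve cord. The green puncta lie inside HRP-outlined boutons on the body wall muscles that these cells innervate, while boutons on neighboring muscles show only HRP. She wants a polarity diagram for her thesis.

I recognize this stock, so I should first decide whether its known caveat matters. It has been reported, on thin and qualitative evidence, to give stray green staining in the subesophageal zone under unrelated drivers. If I were being asked to call output in that zone, I would wait for reporter flies without Gal4, processed identically, because repeating the same cross would only repeat the background.

These puncta are on body wall muscles, far from that region. They occupy neuromuscular boutons that the counterstain identifies independently, and they are confined to the targets of the driven cells. Nothing in the diagram rests on subesophageal signal, so the standard reading holds.

I will go through the optical sections, note the segment and muscle for each labeled terminal, and outline the DenMark arbors in the cord. Then I will draw the central arbors as input and the muscle terminals as output. The caption can say plainly that these neurons have dendrites in the abdominal nerve cord and presynaptic terminals on the body wall.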